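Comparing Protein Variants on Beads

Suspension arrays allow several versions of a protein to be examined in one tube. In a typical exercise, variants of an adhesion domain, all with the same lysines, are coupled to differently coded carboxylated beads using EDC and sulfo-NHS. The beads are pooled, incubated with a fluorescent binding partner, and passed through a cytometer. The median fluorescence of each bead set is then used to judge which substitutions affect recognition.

Bead brightness depends on how much protein is attached, how much of it is accessible, and how well it binds. Amine coupling can vary the first two even when the lysines match, probably because other substitutions alter local reactivity or the approach to a charged surface. An active variant can thus produce a dim bead.

A fair comparison gives every protein the same anchor. Express the parent and variants with a terminal Avi-tag remote from the binding surface. Biotinylate them with BirA, remove unreacted biotin, and demonstrate near-complete modification by gel shift. Load each separately onto matched streptavidin bead sets, titrating to equal molar loading, and wash before pooling. Include beads without the adhesion domain to measure background.

Polyclonal antibody staining helps to reveal poor loading, but strong staining does not prove that the binding face is exposed. Direct evidence for this variant effect comes from one protein family on liposomes, so its frequency on beads is uncertain. To verify an apparent loss, measure the uncoupled variant by SPR or BLI.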